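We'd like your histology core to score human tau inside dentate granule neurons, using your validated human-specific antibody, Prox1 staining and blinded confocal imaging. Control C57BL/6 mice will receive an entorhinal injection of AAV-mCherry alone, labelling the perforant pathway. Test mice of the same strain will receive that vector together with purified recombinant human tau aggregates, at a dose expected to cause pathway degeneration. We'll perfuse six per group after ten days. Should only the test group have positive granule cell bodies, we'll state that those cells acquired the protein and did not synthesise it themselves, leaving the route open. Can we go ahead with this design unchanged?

What has to be true for a positive cell body to mean acquired protein? The signal must be human tau. It must lie inside a granule neuron. And that neuron must have had no means of making it.

Could the cells make it? I look for a template first. Ordinary C57BL/6 mice have no human tau gene. The vector encodes only mCherry, so it would not matter if some reached the dentate gyrus. The aggregates are purified protein. Could they carry bacterial plasmid? Perhaps in traces, but meaningful neuronal expression from that is remote.

Could the signal be mouse tau? Seeding or injury might make the mouse protein accumulate, and only in the test group. But neither changes its sequence, and the antibody is validated as human-specific. I consider that risk small.

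Could degeneration mislead the scorer? Dying perforant axons may leave fluorescent debris, and microglia may engulf tau. However, those axons end in the molecular layer, away from the granule cell bodies. Prox1 identifies the neurons, and confocal sections help separate cytoplasm from adjacent material. The controls lack this injury, but I would not expect denervation alone to mimic specific staining inside these cell bodies.

What if the aggregates simply diffuse from the injection site, or spill from broken axons? That would undermine a claim of synaptic transfer. You are leaving the route open, so uptake by either path still fits your statement.

Are six mice per group and ten days enough? They seem reasonable for a clear presence or absence result. Uptake could be too faint to detect, but your claim depends only on a positive finding.

I am confident that the proposed conclusion would follow from that finding. Yes, go ahead with the design unchanged.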